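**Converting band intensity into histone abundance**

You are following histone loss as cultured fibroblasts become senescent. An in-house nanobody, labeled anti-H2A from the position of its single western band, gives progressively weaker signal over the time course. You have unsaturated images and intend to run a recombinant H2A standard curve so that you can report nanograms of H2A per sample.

**Check first:** The calibration is meaningful only if H2A by itself binds the nanobody. A lone band can also come from a binder that needs H2A–H2B, most likely re-formed where the two overlap on the membrane. Your standard would then be blank, and fading in the samples could reflect less of either histone or poorer overlap.

**Procedure:**

1. Set up a comparison of paired and unpaired histones, which is the decisive test. Take preformed complexes or mix equimolar amounts. Try 0.5–1 µg per histone, guided by staining in a positive extract, and keep that amount fixed throughout.
2. Fill fifteen wells in this order: ladder, extract, H2A, H3, H2B, H4, sample buffer, H2A/H2B, H3/H4, all four, sample buffer, sample buffer, ladder, extract, all four. Individually loaded partners are then never neighbors.
3. Reuse the time course's gel and transfer conditions to preserve any overlap. Inspect with Ponceau, then divide the membrane through the second ladder. Probe the first twelve lanes normally and omit nanobody from the rest.
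4. Look for the smallest reactive combination. Signal from one histone shows that it is enough, while signal from a pair only means that a partner is needed. If just the complete mixture works, drop each member in turn.
5. Test a suspected pair by overlay. Bathe strips of each member in its counterpart or plain buffer, rinse, and add nanobody. Buffer-treated strips should stay blank.
6. Cross-check by ELISA, titrating the coating down from about 10 µg/mL for free histones, H2A–H2B, H3–H4 and nucleosomes. Use an unrelated nanobody for background and conventional histone antibodies to show that silent wells contain protein.

**Action:** If H2A suffices, proceed with your curve. If binding needs a partner, measure H2A with an antibody validated on the isolated chain. If even complexes are negative, investigate variants, modifications and other proteins before quantifying anything.

**Cautions:** Only one nanobody underlies this warning, so let your own controls decide. Needing two subunits does not demonstrate contact with both. Mixed lanes are also unlikely to reveal partners that run far apart, which need overlay or a native assay.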